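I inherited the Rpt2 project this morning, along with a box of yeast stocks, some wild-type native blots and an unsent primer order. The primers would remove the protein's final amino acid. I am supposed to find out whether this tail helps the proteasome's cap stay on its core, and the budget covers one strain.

I'll redesign those primers to drop all three HbYX residues. My readout will be whether added Nas6 dissociates the mutant's proteasomes on native immunoblots while sparing wild type. A single missing residue suffices for Rpt3 or Rpt5, but it leaves Rpt2 unresponsive, so I would spend my only strain on an ambiguous negative. Cells without the motif are viable and make enough 26S. I should expect only a modest shift from doubly capped particles to free caps, which makes an untreated lane of the same extract essential.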